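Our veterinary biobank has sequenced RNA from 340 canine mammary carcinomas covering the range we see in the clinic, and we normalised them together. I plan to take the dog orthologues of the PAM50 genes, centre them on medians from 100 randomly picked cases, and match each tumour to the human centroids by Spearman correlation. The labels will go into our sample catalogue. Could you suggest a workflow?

Mammary tumour expression profiles tend to grade into one another, leaving many samples almost equally close to two centroids. A slight shift in centring can flip these, so your catalogue would partly reflect which 100 dogs were picked. Even a much larger draw may not cure that.

Use your planned classification as a first pass. Group all 340 carcinomas by their provisional labels and find every gene's mean log2 value in each group. For each gene, add the group means and divide by the number of groups, regardless of their sizes. Subtract that baseline from the uncentred log2 data and match to the centroids again. A few altered provisional labels barely move a baseline built this way.

Exclude a sparse Normal-like group from the average. If a major subtype is missing, do not build the baseline from this collection.

In human tumours, expect disagreement between runs to shrink from around 5% to around 1%. The benefit in dogs is uncertain, so rerun everything with ten seeds, compare labels pairwise, and mark unsettled cases. Repeatable labels do not prove that human subtypes describe canine biology.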